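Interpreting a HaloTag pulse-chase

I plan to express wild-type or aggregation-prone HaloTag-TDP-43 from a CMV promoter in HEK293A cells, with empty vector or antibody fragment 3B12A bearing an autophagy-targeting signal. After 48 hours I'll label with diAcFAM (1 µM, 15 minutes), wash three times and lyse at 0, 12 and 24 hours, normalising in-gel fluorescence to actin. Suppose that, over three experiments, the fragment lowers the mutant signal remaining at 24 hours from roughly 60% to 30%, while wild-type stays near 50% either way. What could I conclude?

Let's follow a mutant molecule through the experiment. It is made during the first 48 hours, picks up a covalent label, and then sits in a culture that keeps growing. Growth adds actin, so our ratio falls even if the molecule survives. Could the fragment simply relieve toxicity and speed growth? Going from 60% to 30% would require a whole extra doubling of the culture in a day. Wild-type cultures retain 50%, so they double at most about once, and restoring growth to that rate is unlikely to explain the gap. Dilution does mean that these percentages aren't pure degradation rates.

During the washes, some dye lingers inside the cell and can label newly made protein. However, unbound dye is depleted by washing, leakage and reaction with abundant HaloTag, so this should mainly add a little early signal in all groups. It would struggle to produce a twofold difference confined to the mutant with the fragment.

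Over the next day, our molecule might also leave the measurement without being degraded, by entering an aggregate that we pellet or a dying cell that we wash away. The fragment would have to divert half the otherwise remaining label this way. That much cell loss should be noticeable, and there is no particular reason to expect a degradation-targeted binder to drive so much extra aggregation. Running whole-cell SDS lysates and looking for fluorescence in the wells will cover this.

We could reasonably conclude that the fragment selectively accelerates clearance of the aggregation-prone TDP-43, halving the labelled protein left at 24 hours with no detectable effect on wild-type. That fits the intended autophagy targeting, although the chase alone doesn't identify the route. To assign it, we would compare the fragment without its targeting signal and repeat the chase with lysosomal and proteasomal inhibitors.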